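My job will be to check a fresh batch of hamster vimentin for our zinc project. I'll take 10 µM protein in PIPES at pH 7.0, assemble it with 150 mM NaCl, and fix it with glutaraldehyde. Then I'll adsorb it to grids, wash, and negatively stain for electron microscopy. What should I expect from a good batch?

Adsorbing and washing will decide what I get to see, and such steps can quietly remove the target. Cartridges meant to strain large plankton from seawater, for instance, also catch many of the bacteria being collected. For that to mislead me, my product would have to be something that the preparation recovers badly. Zinc-induced vimentin bundles seem to be so: they show up on unwashed slides but hardly on grids, probably because they don't stay attached.

This reaction, though, uses only NaCl, which gives single filaments, and negative staining is well established for those. I expect plenty of filaments about 10 nm wide. I'll prepare the grids normally and judge the batch from them.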